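Anything that must cross a barrier to be measured can look scarce when it is merely cut off. Take a fish retina, stained so that its nerve cells can be counted. Jelly clinging to the centre leaves the cells beneath it faint, probably making the densest region seem sparse. Counting more sites cannot restore them.

Or take two cell populations separated by a fine membrane to test whether lipid travels between them. Transfer can go undetected, possibly because its carriers are too big for the pores. In either experiment, an obstruction gets recorded as an absence. Now let us try a scheduling problem.

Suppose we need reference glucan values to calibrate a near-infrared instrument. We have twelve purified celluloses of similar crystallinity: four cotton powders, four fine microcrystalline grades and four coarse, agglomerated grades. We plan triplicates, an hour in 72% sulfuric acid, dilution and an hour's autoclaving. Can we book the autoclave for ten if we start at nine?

That timetable gives open and compact materials the same exposure, although a reagent generally takes longer to enter the compact ones. Dense cellulose probably shields its own interior, much as jelly shields the retina. The coarse grades could read low in all three replicates, and the instrument would learn that error. We cannot peel this covering off or omit it like a membrane, so we must break it up and wait.

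Some agglomerated celluloses resist the one-hour swell, and crystallinity gives little warning. Ball-mill and dry them the day before. At nine, wet each 5 mg with 50 µL of acid, leave it four hours at room temperature, and book the autoclave for after one. Expect more glucose from resistant grades, with little change in xylose or mannose. This timing has slender support, so stagger one-hour swells into the same load. Check totals against weighed mass, and flag any remaining shortfall, which can be 6–7%.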